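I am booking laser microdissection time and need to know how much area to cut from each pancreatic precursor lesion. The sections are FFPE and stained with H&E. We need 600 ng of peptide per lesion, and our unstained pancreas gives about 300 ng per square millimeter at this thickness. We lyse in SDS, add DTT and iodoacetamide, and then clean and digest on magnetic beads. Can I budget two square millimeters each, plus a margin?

That budget holds only if you reorder the preparation. Reduction and alkylation in H&E lysate can remove up to 80% of your yield, probably owing to eosin, so you could need ten square millimeters. Instead, bind the untreated lysate's proteins to SP3 beads, wash with 70% ethanol twice and acetonitrile once, and afterward resuspend, reduce, alkylate and digest. Your unstained figure should then roughly apply. As this is unconfirmed in pancreas, measure peptide fluorometrically from a spare stained area prepared this way, and divide 600 ng by its yield per square millimeter before booking.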